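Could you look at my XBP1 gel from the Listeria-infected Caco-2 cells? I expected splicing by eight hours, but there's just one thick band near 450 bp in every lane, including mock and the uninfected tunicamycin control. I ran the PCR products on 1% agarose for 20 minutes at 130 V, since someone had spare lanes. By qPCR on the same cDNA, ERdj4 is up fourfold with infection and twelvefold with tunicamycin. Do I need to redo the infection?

No, rerun the gel first. Spliced and unspliced XBP1 differ by only 26 bp, so near 450 bp they will merge on a short 1% run. Your tunicamycin control also gave one band despite a twelvefold rise in ERdj4, an XBP1s target, which points strongly to poor resolution.

1. Use the leftover PCR products, or repeat the PCR from the same cDNA. Load about a third as much, because thick bands hide doublets.
2. Run them on 3% agarose in TBE at about 5 V/cm for 90 minutes or so, with a 50 or 100 bp ladder.
3. Check the tunicamycin lane first. It should show a lower, spliced band that is faint or absent in mock. A third, slower band is usually a heteroduplex.
4. If separation is still marginal, use 6 to 8% polyacrylamide, or digest the products with PstI, which cuts only the unspliced form. Include mock to check digestion, and remember that heteroduplexes also resist cutting.

The fourfold ERdj4 rise suggests you'll see partial splicing with infection. If the band is faint, or you want numbers, run a qPCR specific for spliced XBP1 on the same cDNA. I'd only repeat the infection if tunicamycin shows clear splicing and the infected samples don't, in which case sample at 2, 4, 6 and 8 hours to catch an earlier peak.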